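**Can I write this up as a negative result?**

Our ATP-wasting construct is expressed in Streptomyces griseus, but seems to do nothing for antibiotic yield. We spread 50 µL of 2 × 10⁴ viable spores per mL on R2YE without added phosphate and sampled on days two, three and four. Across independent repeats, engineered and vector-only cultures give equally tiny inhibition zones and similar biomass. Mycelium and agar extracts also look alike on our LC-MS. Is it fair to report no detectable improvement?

Yes, that is a fair reading. The usual worry with this comparison arises when plates are seeded heavily, at something like 10⁵ spores. Competition can then push the vector-only strain into production, probably by starving it, and both strains make big halos even if the construct works. The remedy in that case is to drop to around 10³ spores.

Your inoculum works out to 0.05 mL × 20,000 per mL, or 1,000 spores per plate, so you are already there. The influence of density is not consistent from lab to lab, which makes it worth checking the control's own activity in any such experiment. Yours barely inhibits the indicator on any sampling day, leaving plenty of room for an increase to show. Your LC-MS comparison also addresses the possibility that similar halos conceal different amounts of product.

Go ahead with the ordinary analysis. Report the difference between strains with a confidence interval, state the inoculum, medium and sampling times, and conclude that you detected no improvement in this strain under these conditions.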